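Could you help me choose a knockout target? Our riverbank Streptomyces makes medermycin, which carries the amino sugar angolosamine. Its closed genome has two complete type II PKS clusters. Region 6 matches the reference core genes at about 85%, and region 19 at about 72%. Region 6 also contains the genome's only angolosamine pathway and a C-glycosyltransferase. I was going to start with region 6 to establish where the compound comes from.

Go ahead with region 6. Ranking by moderate core similarity can mislead when a lower-scoring cluster holds the genes for the product's distinctive decorations. That cluster would then become the first candidate for the entire molecule. In your genome, the angolosamine genes sit inside the best match, so both clues agree and nothing points to region 19.

Neither clue has proved dependable in every lab, so let your experiment settle it. Delete the region 6 ketosynthase in frame, look for loss of medermycin by LC-MS, and confirm that returning the gene restores production.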